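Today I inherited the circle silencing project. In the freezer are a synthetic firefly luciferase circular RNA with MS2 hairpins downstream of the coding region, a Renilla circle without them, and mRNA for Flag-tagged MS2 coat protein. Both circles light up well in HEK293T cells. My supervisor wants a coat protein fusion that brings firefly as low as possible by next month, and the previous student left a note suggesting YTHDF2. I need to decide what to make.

I will make CNOT7 and DCP1A fusions first. Having no tail or cap does not protect a circle from them, and I can expect over 90% silencing. YTHDF2 would probably give nearer 40%, though that number is for circles spliced from plasmids. I must choose by performance, since CNOT7 silences without catalysis and the decapper DCP2 apparently fails. The evidence is slim, so I will cotransfect each as capped, tailed mRNA and check that firefly/Renilla at 48 hours falls to about a tenth of the Flag control.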